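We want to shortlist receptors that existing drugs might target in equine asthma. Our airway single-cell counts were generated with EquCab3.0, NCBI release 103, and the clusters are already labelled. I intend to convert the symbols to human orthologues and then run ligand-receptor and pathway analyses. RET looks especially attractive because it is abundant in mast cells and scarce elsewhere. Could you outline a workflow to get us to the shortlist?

Abundant RET confined to horse mast cells is the detail to settle first. In this annotation, the gene called RET appears to encode tryptase. Conversion by symbol would silently turn a granule protease into a receptor tyrosine kinase, and your software could then infer signalling that has no basis.

1. Confirm the cluster's identity with FCER1A, MS4A2 and GATA2, and review its highest fold changes for other unexpected names.
2. Retrieve the protein for the RET gene model used in counting. Tryptase runs to about 275 amino acids, compared with about 1,100 for the receptor.
3. Align it to human tryptases, requiring high similarity and conservation of the catalytic histidine, aspartate and serine.
4. If those checks agree, map the feature to tryptase by hand and remove its link to human RET. Record that this indirect evidence cannot separate TPSAB1 from TPSB2.
5. Only then convert the remaining symbols, score interactions and test pathways.

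If the protein is tryptase, these counts give you no reason to shortlist a RET inhibitor.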